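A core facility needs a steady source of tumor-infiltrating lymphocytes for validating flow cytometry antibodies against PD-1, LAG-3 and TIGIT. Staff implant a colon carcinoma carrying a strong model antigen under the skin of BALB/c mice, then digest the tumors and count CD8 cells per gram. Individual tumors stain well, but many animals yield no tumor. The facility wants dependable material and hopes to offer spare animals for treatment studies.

Antigen persists, whereas graft rejection acts early. Extra tumor cells leave that rejection intact, so suspend it: 200 µg of depleting anti-CD8, given once intraperitoneally at inoculation, can let every graft establish. As antibody fades, returning CD8 cells meet antigen, so expect abundant infiltrates with exhaustion markers around week three. Evidence is narrow, so pilot against isotype.

Interrupting the implantation response can, however, prevent later cures by radiation plus anti-CTLA4, though a week-three start after depletion is untested. Treatment studies therefore need undepleted treated controls and CD103 staining.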